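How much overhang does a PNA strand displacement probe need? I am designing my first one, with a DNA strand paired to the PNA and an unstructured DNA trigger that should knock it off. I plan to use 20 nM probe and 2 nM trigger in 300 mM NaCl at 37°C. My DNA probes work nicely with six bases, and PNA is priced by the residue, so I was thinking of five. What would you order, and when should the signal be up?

DNA displaces DNA from PNA much more slowly than from another DNA, and the rate keeps growing through ten toehold bases instead of saturating at six. Buy all ten, and economize on the duplex if it stays stable. Even then, k only approaches 10⁵ M⁻¹s⁻¹. With excess probe at concentration R, 90% signal arrives at 2.3/(kR). Your 20 nM therefore needs about 20 minutes, or an hour if k is threefold lower. Five bases could take many hours. Few sequences underlie these figures, so record your first trace for two hours to check.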